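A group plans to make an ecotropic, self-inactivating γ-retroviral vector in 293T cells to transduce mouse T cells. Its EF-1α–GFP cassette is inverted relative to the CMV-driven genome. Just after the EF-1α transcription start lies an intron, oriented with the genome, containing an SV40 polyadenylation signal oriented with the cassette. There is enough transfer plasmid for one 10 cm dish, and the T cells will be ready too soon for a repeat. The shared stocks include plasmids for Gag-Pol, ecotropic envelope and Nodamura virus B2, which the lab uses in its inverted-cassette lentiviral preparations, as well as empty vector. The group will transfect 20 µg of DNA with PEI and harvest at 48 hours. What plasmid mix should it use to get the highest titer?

With the cassette inverted, CMV and EF-1α transcribe toward each other in the producer cells. Ordinarily that gives an abundant GFP message complementary to the vector genome, and the resulting double-stranded RNA costs titer. B2 binds and shields such RNA, which explains its place in the lab's lentiviral preparations. Its benefit depends on a substantial antisense transcript being made.

In this construct, EF-1α transcription meets an SV40 polyadenylation signal almost immediately. The intron is backward on that strand, so splicing cannot remove the signal, and the transcript should end before GFP. The genomic strand can splice out the intron, taking with it most of the sequence complementary to that short RNA. Spliced genomes then deliver an uninterrupted cassette to the T cells. The vector already appears to deal with the problem B2 would solve.

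Some polymerases will read through, but the SV40 signal is efficient, and RNA downstream of cleavage is rapidly degraded. The short transcript could also pair with unspliced genome, though that overlap should be limited and largely nuclear. Neither seems enough to justify giving B2 part of a fixed 20 µg at the expense of genome or packaging plasmid.

The SV40 sequence can polyadenylate in both directions, depending on the fragment used, so some genomes might be truncated. Splicing should compete with that, and B2 would not prevent it anyway. A γ-retrovirus can also package unspliced RNA, which would yield some silent vectors, but that too is independent of the helper mix. Empty vector contributes nothing when the useful plasmids can fill the total.

I would transfect 10 µg of transfer plasmid, 7 µg of Gag-Pol and 3 µg of ecotropic envelope, with no B2 or empty vector. I am fairly confident about omitting B2 and less sure of the exact ratio, where modest changes should matter little. My one precaution is to proceed with the 48-hour harvest even if the producer cells look dim, because this design should suppress their GFP expression while they make good virus.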